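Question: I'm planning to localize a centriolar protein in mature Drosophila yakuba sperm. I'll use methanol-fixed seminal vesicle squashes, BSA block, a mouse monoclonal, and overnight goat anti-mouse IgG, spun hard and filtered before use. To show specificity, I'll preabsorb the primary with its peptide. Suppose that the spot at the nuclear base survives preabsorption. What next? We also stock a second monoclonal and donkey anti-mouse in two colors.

Best answer: Stubborn spots usually suggest antibody aggregates, but spinning and filtering should remove those.

Notice that preabsorption, like changing monoclonals, alters only the first layer of a two-layer stain. When the second layer binds the specimen directly, nothing done to the first will remove the signal. Replacing it with a reagent of the same construction may not help either.

There is a reason to suspect that here. In mature D. melanogaster sperm, roughly nine in ten tested goat and donkey IgG conjugates label the centriolar region with no primary, across dyes and target species. The mechanism is unknown, and yakuba may differ. If it behaves alike, your donkey antibodies will probably give the same spot, and you might reject two good monoclonals or take their agreement as proof of localization.

So first apply the secondary alone to mature yakuba sperm, keeping the overnight incubation and microscope settings unchanged. Don't substitute spermatocytes or early spermatids, which can look misleadingly clean. If the nuclear base is dark, you have no reason to abandon that secondary, and should investigate the primary.

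If the spot appears, order an anti-mouse reagent that isn't mammalian IgG, either an alpaca VHH nanobody or chicken IgY. These leave the region blank in melanogaster, although only a few have been tried. Test yours alone and find a dilution that gives no spot. Then repeat the staining and preabsorption, adding a matched nonimmune mouse IgG slide, because the monoclonal could stick nonspecifically too.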